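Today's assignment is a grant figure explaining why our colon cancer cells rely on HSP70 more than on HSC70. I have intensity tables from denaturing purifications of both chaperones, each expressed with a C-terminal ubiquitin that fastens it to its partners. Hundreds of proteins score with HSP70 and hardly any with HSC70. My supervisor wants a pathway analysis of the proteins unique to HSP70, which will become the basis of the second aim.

I cannot call anything unique until I know which ubiquitin was fused. The wild-type form can wipe out HSC70's list and spare HSP70's, probably because lysine 48 chains trigger degradation. My pathways would then describe a failed construct.

I will read residue 48 in both plasmids. If either has lysine, the figure waits while we repeat the purifications with K48R in both baits and their nonconjugating controls. I do not know that this effect holds in our cells, but recovering HOP, HIP and HSP90 with rebuilt HSC70 would support it.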